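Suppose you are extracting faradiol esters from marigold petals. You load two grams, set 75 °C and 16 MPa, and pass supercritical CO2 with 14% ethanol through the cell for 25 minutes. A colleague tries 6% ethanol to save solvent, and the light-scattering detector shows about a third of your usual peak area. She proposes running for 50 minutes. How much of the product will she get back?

You may be tempted to say that she collects a third, then a third of the remainder, and ends up around 55%. Notice what you assumed: that both fluids can reach the same amount. A weaker fluid can level off lower, perhaps because the plant holds on to some solute, although that explanation is unproven. It can also keep extracting and nearly catch up. Laboratories report both, so she must check her own petals.

First, calibrate the detector. Light scattering is nonlinear, so it can exaggerate the gap and understate dilute fractions.

Second, collect timed fractions under both conditions for at least 50 minutes.

Third, plot cumulative yield per gram against F, which is flow times time divided by petal mass. Keep real units, because setting both endpoints to 100% erases the difference you want to see. Remember too that a bigger vessel getting less solvent per gram may still gain from extra time.

Fourth, and this is the heart of it, fit Y = A × (1 − exp(−kF)) twice. Each condition gets its own plateau, A, and rate constant, k. Share A only if the curves converge.

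Fifth, multiply the equal-time yield ratio by the gain on her curve. Suppose the third survives calibration. If her curve has flattened by 25 minutes, doubling multiplies it by about 1.1, leaving her below 40%. If it is still rising, take the gain from her late fractions, since it may be much larger.

Sixth, re-extract her residue with 14% ethanol. A new release of esters tells you that the petals were not exhausted.

Finally, vary ethanol, temperature and pressure together, say in a Box-Behnken design with replicated center points. Heating can help when ethanol is plentiful and hurt when it is scarce, and higher pressure can soften the loss. Pick settings with a high plateau, and save solvent by stopping when the curve flattens.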